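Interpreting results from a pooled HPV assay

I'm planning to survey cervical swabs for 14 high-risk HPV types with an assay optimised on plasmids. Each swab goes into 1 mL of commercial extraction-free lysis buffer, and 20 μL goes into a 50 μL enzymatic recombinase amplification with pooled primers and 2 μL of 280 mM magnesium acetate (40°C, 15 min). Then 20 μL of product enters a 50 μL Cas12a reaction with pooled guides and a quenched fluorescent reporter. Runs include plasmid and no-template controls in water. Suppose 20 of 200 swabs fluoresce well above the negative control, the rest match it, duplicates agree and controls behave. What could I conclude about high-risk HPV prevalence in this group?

Unpurified lysate makes up 40% of your amplification reaction, while your positive controls are plasmids in water. Nothing in the run shows that HPV DNA can be amplified in the presence of that much lysis buffer and swab material.

A microlitre or two might be diluted enough to ignore, but 20 μL in 50 μL is only a 2.5-fold dilution. Depending on the buffer, detergents, salts or alkali could impair the enzymes, and any chelator would reduce the roughly 11 mM magnesium available. Mucus, blood and abundant human DNA can also suppress recombinase amplification, and these vary among swabs. Lysate still makes up 16% of the Cas12a reaction. With only 15 minutes of amplification, partial inhibition could leave high-load samples bright and low-load samples flat.

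Your observations would look the same if that were happening. Duplicates share the same inhibitors, and the water controls never encounter them. The 20 positives show that the buffer does not abolish the reaction, but say little about weaker infections or more inhibitory swabs. A 10% rate is plausible for a screening population, but so is a true rate of 15% or 20% with many infections missed.

You can conclude that 10% of swabs were assay-positive, with a 95% confidence interval of roughly 6% to 15%. Assuming those positives are specific, this is a lower estimate of prevalence, and these data cannot tell you how large any shortfall is.

To find out, spike plasmid at a few times the detection limit into water, buffer alone and a range of negative lysates. If the spikes are delayed or lost, reduce the lysate input or purify the DNA, then retest. Add a human target such as beta-globin to check each swab, and compare a subset, including plenty of negatives, with a validated HPV PCR on extracted DNA before reporting prevalence.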